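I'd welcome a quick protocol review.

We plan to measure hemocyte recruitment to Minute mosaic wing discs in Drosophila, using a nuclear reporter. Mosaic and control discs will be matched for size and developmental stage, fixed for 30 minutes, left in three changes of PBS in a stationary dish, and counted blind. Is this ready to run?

Minute larvae develop slowly, but your stage and size matching covers that worry.

I'd look at the cleanup, since any step that discards selectively defines what you measure. Geneticists meet this when excluding very common variants: the cutoff can improve or distort an estimate of adaptation, depending on what it removes.

Your stationary soak may remove too little. Loosely stuck hemocytes would then inflate and scatter the control counts, masking recruitment.

Treat washing as something to titrate. Recruited cells probably cling harder, so greater loss from controls is the signal, although rough treatment can strip everything. Begin with three or four 10-minute washes in PBS with 0.1% Tween-20, gently rotated. Labs don't all find the same thing, so sample both groups after zero to five washes, with a known recruiter. Settle on a point where controls are uniformly low and the recruiter retains cells.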